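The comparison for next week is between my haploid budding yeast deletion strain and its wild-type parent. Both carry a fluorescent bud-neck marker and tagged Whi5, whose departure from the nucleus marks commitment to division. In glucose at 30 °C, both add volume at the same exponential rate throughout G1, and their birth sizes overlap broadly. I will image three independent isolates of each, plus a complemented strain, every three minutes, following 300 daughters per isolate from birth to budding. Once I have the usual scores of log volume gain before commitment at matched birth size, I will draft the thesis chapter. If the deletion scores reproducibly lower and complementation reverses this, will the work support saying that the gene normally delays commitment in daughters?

Does a smaller volume gain actually mean an earlier commitment? The score measures growth, while the claim is about time, so a mutant that simply grew slowly could score lower after waiting just as long. With exponential growth, log volume gain equals the growth rate multiplied by the time elapsed. Here both strains share the same rate throughout G1, so a lower score translates directly into a shorter interval between birth and Whi5 exit.

Could that interval be shorter merely because the mutant daughters are born larger? Large daughters do commit sooner, so a gene affecting division asymmetry could masquerade as a regulator of commitment. But the comparison is made at matched birth size, and the distributions overlap broadly, so it rests on comparable cells without extrapolation. Following only daughters also keeps mothers, with their short G1, from shifting the average.

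Is the imaging fine enough? A three-minute interval places each event within a frame, and with a doubling time near ninety minutes, one frame corresponds to about two percent of volume. That error falls on both strains and averages down over 300 daughters per isolate. The neck marker defines birth, and Whi5 exit separates commitment from any later change in bud emergence. Both strains carry the same tags, so those are not a difference between them.

What if something other than the deletion is responsible? Haploid deletion strains can pick up secondary mutations, and a cassette can disturb a neighbouring gene. Three independent isolates are unlikely to share a chance mutation, and restoring the gene would not be expected to repair either defect. Agreement among isolates, together with reversal by complementation, ties the effect to the gene.

So yes, I am confident that a reproducibly lower score, reversed by complementation, would support saying that the gene normally delays commitment in daughters growing in glucose at 30 °C. The imaging can go ahead as planned, and the chapter can be drafted on that basis.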